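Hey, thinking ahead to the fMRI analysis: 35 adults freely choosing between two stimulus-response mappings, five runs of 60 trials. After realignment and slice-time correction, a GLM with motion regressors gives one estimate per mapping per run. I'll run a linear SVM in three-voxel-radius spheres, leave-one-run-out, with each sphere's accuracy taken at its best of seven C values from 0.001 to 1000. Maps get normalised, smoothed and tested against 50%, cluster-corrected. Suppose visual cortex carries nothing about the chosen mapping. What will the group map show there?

I'll start with what one sphere's number measures when there is no information. Five runs and two mappings give ten test predictions, so accuracy moves in steps of 10 points, with a chance spread of roughly 15 points or more. For any fixed C, it should average 50%. But I'm keeping the best of seven values, judged on those same ten predictions. Whenever the classifiers disagree, I keep the lucky one, so the map responds to noise as well as to information.

How large is that gain? The seven results are strongly correlated. With eight training patterns and about 120 voxels, the larger C values will all give the same hard-margin solution, while the smallest may behave more like a comparison of class means. I may effectively have only two or three different classifiers. The bias would vanish if the data's scaling made all seven identical, but I can't count on that over six orders of magnitude. Picking the better of two results that differ with a standard deviation of 10 points gains about 4 points, so a few points is a reasonable rough estimate.

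Would the group analysis remove it? Smoothing and averaging reduce the noise but preserve a bias that everyone shares. If the between-person spread after smoothing is about 7 points, 35 people give a standard error near 1.2, and a 4-point bias gives a t above 3. Cluster correction won't protect me, because the offset is spatially broad and 50% is the wrong null value.

So I expect visual cortex to show roughly 52 to 56% accuracy, probably with significant clusters, despite carrying nothing about the mapping. Similar values should appear in white matter and ventricles. I would fix C beforehand or tune it using only the training runs. Alternatively, I would build the group null from within-run label permutations that repeat the entire procedure, including the best-of-seven choice.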